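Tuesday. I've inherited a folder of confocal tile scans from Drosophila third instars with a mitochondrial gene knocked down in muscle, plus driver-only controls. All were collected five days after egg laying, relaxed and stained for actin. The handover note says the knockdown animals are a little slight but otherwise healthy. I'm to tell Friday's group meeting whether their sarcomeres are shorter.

"A little slight" bothers me. Sarcomeres lengthen as larvae grow, so simple averages might only rediscover that these animals are small. At about 8.5 µm per sarcomere, a 10% size gap could pessimistically contribute 0.85 µm, and real effects may be just 1–1.5 µm.

So I need fibre lengths. I'll stick to VL3, trace it between attachments and ask whether the pinning was uniform. Not every lab gets the same size trend, so I'll first plot sarcomere against fibre length within each genotype on a subset.

Then I'll commit to a window, 400–500 µm if both groups populate it, and compare per-larva means inside it, listing exclusions and checking that fibre lengths balance. If there's hardly any overlap, Friday's answer is that we need better-matched larvae. If the knockdown itself shortens fibres, I'll show both analyses and weigh fresh animals.

I also need the crossing scheme, since Tubby would shorten sarcomeres, and some crawling videos. Energy-starved muscles might contract less, which could lengthen sarcomeres and obscure a shortening.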